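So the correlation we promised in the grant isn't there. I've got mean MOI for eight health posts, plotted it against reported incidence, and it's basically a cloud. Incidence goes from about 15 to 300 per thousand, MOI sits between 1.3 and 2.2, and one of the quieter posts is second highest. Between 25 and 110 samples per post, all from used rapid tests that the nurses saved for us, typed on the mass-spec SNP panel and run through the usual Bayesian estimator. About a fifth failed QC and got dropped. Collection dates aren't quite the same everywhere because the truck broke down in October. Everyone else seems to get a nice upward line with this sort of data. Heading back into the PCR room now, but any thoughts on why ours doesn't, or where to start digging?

My best bet is that nothing has gone wrong. Eight posts give little power, MOI tracks incidence only loosely, and reported incidence depends on care seeking and catchment estimates. Published plots are often tidier because they span wider transmission ranges.

I'd dig in this order:

1. Bootstrap each post's mean and plot the intervals. With 25 samples, they could easily be plus or minus 0.3 or more. Also plot the proportion polyclonal, which resists a few inflated estimates.
2. Tabulate QC failures by post, and plot MOI against call rate and plate. Rapid tests yield little DNA, so minor clones drop out, while noisy calls can mimic mixtures. Rerun with stricter filtering, and retype a few suspects if extract remains.
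3. If you used THE REAL McCOIL's categorical method, look for high estimates with few or no heterozygous calls, especially at the quiet post. At low transmission, a generous maxCOI occasionally lets patchy single-clone samples score very high, enough to lift a small post's mean. If you find any, rerun with a locally realistic cap and the starting value, M0, within it.
4. Restrict to the collection weeks all posts share, with incidence for the same period. The breakdown may have changed both the season sampled and the storage time.
5. Check the quiet post's register for travel, patient ages and test stockouts. Imported infections or underreporting could both explain high MOI there. Test positivity is a useful second measure everywhere.

Start with the intervals, since heavy overlap may leave little to explain. If the cloud survives these checks, report the correlation with its uncertainty. How well MOI from routine rapid tests reflects incidence is still a useful result for the funder.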